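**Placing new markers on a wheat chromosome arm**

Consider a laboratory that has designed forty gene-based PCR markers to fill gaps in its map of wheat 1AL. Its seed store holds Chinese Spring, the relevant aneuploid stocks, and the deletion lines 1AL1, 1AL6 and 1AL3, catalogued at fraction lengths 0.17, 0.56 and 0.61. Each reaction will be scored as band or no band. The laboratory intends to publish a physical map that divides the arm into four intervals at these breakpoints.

An experienced wheat cytogeneticist would pause at 1AL6. With a break at 0.56, it ought to lack everything that 1AL3 lacks, yet it retains some markers from the distal 39% of the arm. Cytology measures the shortened chromosome, whereas PCR samples the whole genome. Reading every 1AL6 band as proximal therefore pulls some distal markers toward the centromere, and neither replicates nor aneuploid controls expose the error.

The map should be built with three intervals, as follows.

1. Confirm each marker's arm with the nullisomic-tetrasomic and ditelosomic stocks.
2. Score all markers on 1AL1 and 1AL3, treating 1AL6 as supplementary. Add several established distal markers from different positions, because one alone may miss the retained material.
3. Sort the lines by breakpoint and inspect the losses for nesting. Whatever is missing from a longer arm must be missing from every shorter one.
4. When a line repeatedly violates this order for several markers, withdraw its breakpoint as a boundary and consult its records for other aberrations.
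5. Assign bins from the consistent lines using the table.

| 1AL1 | 1AL3 | Bin |
|---|---|---|
| Band | Band | Centromere–0.17 |
| No band | Band | 0.17–0.61 |
| No band | No band | 0.61–1.00 |

6. Check the result against linkage or synteny, allowing for some local disagreement.

Should only 1AL6 yield usable DNA, a missing band still supports a distal location, although the missing markers must not be drawn as a contiguous sub-bin. Markers that amplify are recorded as "1AL, bin unresolved" and remain candidates for distal targets.

The evidence for this behavior is narrow. The line also carries a 2BS deletion, and translocation to another chromosome has been proposed, but the mechanism is unconfirmed. Neither the error rate nor the behavior of other seed lots is established, so step 3 should be applied to the stock in hand.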